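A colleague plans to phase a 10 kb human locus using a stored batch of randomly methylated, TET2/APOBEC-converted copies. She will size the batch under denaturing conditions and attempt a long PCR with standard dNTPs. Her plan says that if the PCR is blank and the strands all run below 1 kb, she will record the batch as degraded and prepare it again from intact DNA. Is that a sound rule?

Rushing to blame the nucleotide mix would waste a PCR here. Intact converted templates near 10 kb do amplify poorly or not at all with standard dNTPs and efficiently with 5-methyl-dCTP, going by a passing observation at one locus. A blank lane alone therefore wouldn't prove damage. Her rule, however, also requires strands shorter than 1 kb, and no nucleotide mixture can copy a full-length template that isn't there. The additive is worth a matched comparison once she has intact converted material. With that sizing result, she should record degradation and remake the batch as planned.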